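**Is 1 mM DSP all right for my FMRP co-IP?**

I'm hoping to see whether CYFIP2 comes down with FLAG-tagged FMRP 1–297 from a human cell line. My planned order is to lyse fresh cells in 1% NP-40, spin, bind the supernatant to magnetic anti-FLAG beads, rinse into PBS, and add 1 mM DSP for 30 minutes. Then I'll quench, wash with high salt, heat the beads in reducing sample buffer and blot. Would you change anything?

**Best answer**

Add the 1 mM DSP to the rinsed beads, just as you propose. That is the step that links captured partners to the bait ahead of the salt wash.

The dose becomes a problem for this fragment when intact cells are crosslinked before extraction. In a human cell line, 0.5–1 mM DSP then sends most of it into the pellet during clearing, which is why that version of the experiment should start near 10 µM.

Your fragment first meets DSP after it has been extracted, cleared and captured. There are no cells left to become hard to lyse, and no later clearing spin to remove large crosslinked assemblies. Whatever gets linked to the bait travels with the beads to the magnet.

After your 30 minutes, quench with 20 mM Tris, pH 7.5, for 15 minutes and do the high-salt washes. Heat in reducing sample buffer, which cleaves DSP and releases the partners, and blot for FLAG and CYFIP2 as planned.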